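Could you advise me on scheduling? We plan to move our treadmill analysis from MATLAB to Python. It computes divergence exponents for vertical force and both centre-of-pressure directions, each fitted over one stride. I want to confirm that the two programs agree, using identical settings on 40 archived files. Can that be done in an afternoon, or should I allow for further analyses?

An afternoon is reasonable if the code runs quickly. You do have one cutoff serving several kinds of data, which can distort comparisons when they evolve at different speeds. Vertical force finishes its rapid divergence in about 0.5–0.75 stride, whereas mediolateral centre of pressure takes 1.5–2 and anteroposterior longer. Your window probably takes in plateau for the first and truncates the others.

However, you are comparing each exponent only with itself, recalculated from the same file. Whatever the window does, it does in both programs, so it cannot create a disagreement. Leave it at one stride, run the 40 files, and check that each pair matches within numerical tolerance.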